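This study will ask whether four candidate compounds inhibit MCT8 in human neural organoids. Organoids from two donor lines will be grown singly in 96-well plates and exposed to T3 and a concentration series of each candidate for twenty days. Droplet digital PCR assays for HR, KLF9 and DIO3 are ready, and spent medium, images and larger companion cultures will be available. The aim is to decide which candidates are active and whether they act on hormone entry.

The primary endpoint will be T3 depletion from the medium. Reduced transcript counts will not be required, because prolonged silychristin or iopanoic acid treatment with T3 can lift these genes above T3 alone. This response is biological, so digital counting does not remove it.

1. Each plate will carry vehicle, 20 nM T3, T3 with 100 µM silychristin, T3 with 30 µM iopanoic acid, and T3 without an organoid. Inhibitors and candidates will be added 24 hours before T3 and maintained throughout.

2. Medium will be sampled exactly 72 hours after the final complete change and assayed by T3 ELISA.

3. Depletion will equal 1 − (T3 in the organoid well / T3 in organoid-free wells). We anticipate around four fifths with T3 alone, and about half that or less with the references.

4. Pilot batches will set activity cutoffs for each line. A plate will pass only if its positive control clearly lowers depletion. Concentrations causing tissue loss or increased apoptosis will not count as evidence of inhibition.

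5. Active candidates will be examined by LC-MS/MS, using six to ten organoids in 4 mL. Both 3,3′-T2 and 3′-T1 will be measured, since the intermediate reflects formation as well as removal. Lower depletion with T2 / (T2 + T1) near the T3-only value will suggest transport inhibition. A share of roughly nine tenths or more will suggest deiodinase inhibition.

6. Summed metabolites will be compared with T3 lost in molar units. Recovery can be incomplete, and may be only half to three quarters after short exposures.

7. Transcripts and the fraction of SOX2-positive nuclei will be secondary endpoints. Inhibition should soften the T3-induced fall in that fraction.

The supporting evidence comes from one laboratory using high doses and one compound per mechanism. We will therefore verify the reference patterns in both lines and report mechanisms as provisional, with off-target effects unresolved.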